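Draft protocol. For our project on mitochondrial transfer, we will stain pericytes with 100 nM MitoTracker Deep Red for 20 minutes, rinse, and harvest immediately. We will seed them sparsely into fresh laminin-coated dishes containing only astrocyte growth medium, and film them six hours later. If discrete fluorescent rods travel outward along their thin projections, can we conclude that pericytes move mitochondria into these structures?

Comments. Position is being inferred from a tag, which can mislead if another holder picks it up. Some zinc-site probes, for example, hop between protein subunits and mark the wrong one. In co-culture, MitoTracker from newly stained donors enters the recipients' mitochondria, which is why donors normally rest for a day in dye-free medium.

That error requires someone else's mitochondria, and these dishes contain only pericytes. Any mitochondrion that takes up released dye still belongs to a pericyte, so your conclusion would hold.

1. Stain, rinse and seed on the same day, as drafted.
2. Film at six hours.
3. Report outward-moving rods as mitochondrial transport within projections.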